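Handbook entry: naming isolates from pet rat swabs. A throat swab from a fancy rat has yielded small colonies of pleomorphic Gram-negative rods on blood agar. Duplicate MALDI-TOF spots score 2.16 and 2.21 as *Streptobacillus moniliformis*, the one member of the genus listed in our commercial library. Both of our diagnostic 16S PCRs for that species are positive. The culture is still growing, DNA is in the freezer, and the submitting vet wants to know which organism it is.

A score arises when the instrument compares protein peaks with its stored spectra. A sister species shares many of those peaks and, with no entry of its own to compete, can pass 2.0 as *S. moniliformis* even though distant relatives clearly fail. It can share the primer sites too, so these results together establish only the genus.

1. **Read the library's species list.** If close relatives are missing, as here, report "*Streptobacillus* sp." and note the presumptive species. Do this whatever the host, because rats also carry other lineages.
2. Sequence nearly the whole 16S gene, including the variable first 300 bases, and compare it with type strains. Expect about 99.8% identity or more for true members. Sister species can exceed 98%, so looser cutoffs merge them.
3. Align and concatenate *groEL*, *recA* and *gyrB*. Build a bootstrapped maximum-likelihood tree with type strains and several confirmed isolates. Name the species only if the isolate lies inside its cluster, because a neighbouring branch may be another species.
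4. If doubt remains, calculate average nucleotide identity against the type strain in both directions. The boundary is 95–96%, and a sister species near 90% falls clearly short. Keep "sp." if no type strain matches.
5. Add sequence-confirmed spectra to the library so that the right entry can compete. Before trusting routine calls, check that the nearest relative separates in both scores and a spectral dendrogram.

Do not confirm with biochemistry or G+C content, since neither separates these species reliably. Sequencing may be skipped if the genus suffices or the library has been validated against the closest relatives.

Evidence for this error is thin, its frequency is unknown, and results differ between laboratories. Check whether it occurs on our system by running a confirmed sister species as an unknown.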